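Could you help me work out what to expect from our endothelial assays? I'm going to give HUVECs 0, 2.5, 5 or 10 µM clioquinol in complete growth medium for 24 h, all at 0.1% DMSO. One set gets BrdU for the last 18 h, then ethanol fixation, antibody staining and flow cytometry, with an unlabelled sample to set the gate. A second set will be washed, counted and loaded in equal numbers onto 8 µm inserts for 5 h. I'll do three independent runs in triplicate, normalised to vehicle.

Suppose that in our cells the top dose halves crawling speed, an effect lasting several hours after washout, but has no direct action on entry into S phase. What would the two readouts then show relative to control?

The two assays measure largely separate processes. BrdU marks cells that synthesise DNA at any time between hours 6 and 24, and a subconfluent HUVEC does not need to crawl at full speed to do that. The inserts count cells that cross a membrane in 5 h. Equal loading removes any earlier difference in cell number, and the interval is too short for division to contribute much.

Cell death could lower both readouts, since clioquinol is a metal ionophore and can be toxic. To mimic a halving of migration, however, it would have to disable roughly half the loaded cells. Serum binds some of the drug, no extra copper or zinc is being added, and the supposed cells are still crawling, with S phase entry not directly affected. Killing on that scale is therefore unlikely, and dye exclusion during the planned count would confirm equal viable loading.

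Slower movement could also reduce BrdU uptake indirectly by leaving daughter cells crowded together, but over roughly one cell cycle in a subconfluent culture that effect should be small. Recovery after washout would erase the migration difference only if it happened early, whereas the stated persistence of several hours covers most or all of the assay when cells are loaded promptly.

At 10 µM, the BrdU-positive fraction should therefore be about 100% of vehicle, given the usual DNA denaturation before staining, while the number of migrated cells should fall to roughly 50%. That figure is approximate because crossing also involves attachment and squeezing through pores, and late recovery or a plateau in the controls would raise it somewhat. The lower doses should likewise leave BrdU unchanged, with migration probably between the vehicle and top-dose values. The assays would correctly show reduced motility with preserved S phase entry.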